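A level dendritic cell count in inflamed mouse lung can be misread as failed depletion. Conventional dendritic cells do fall, but inflammatory ones, counted in the same category, rise enough to hide the loss.

Likewise, dissolving all the stained biofilm in a well merges the surface ring with the bottom film. A plasmid can enlarge the ring enough to obscure the bottom's response to oxygen-free respiration. Both totals combine parts that behave differently.

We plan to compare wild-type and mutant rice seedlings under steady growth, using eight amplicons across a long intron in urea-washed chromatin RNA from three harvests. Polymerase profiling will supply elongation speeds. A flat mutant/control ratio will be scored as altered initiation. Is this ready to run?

Each amplicon may also merge two populations, letting one conceal the other.

| Total | Informative part | Masking part |
|---|---|---|
| Cell count | Conventional cells | Inflammatory cells |
| Stain | Bottom | Ring |
| Intron signal | 5'-weighted nascent RNA | 3'-weighted excised introns |

Washed chromatin may retain excised introns (lariats). If slowly degraded, they could flatten the profile, disguising faster splicing as reduced initiation. This is only a suspicion in rice.

Amplicons cannot separate the populations, so tile total RNA too. Check its calibrated control profile first: a 5'-to-3' decline means degradation outpaces elongation, and a rising total RNA ratio then indicates slower splicing, not faster. Fit both ratio profiles with a lariat term and a retained fraction.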